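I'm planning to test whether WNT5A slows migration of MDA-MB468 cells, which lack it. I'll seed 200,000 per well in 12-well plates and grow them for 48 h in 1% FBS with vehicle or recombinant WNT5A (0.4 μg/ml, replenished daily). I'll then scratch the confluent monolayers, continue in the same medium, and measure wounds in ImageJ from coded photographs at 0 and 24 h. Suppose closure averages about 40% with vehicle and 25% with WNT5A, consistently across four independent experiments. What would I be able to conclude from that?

A scratch fills through both movement and division, so I first ask whether slower growth could explain a fall from 40% to 25%. That is a loss of nearly two-fifths of the closure. Division would have to supply at least that share in the controls, and WNT5A would have to stop it almost completely. These cells take roughly one and a half to two days to double in full serum, and should be slower when confluent after two days in 1% FBS. Over a 24-hour wound assay, I would expect division to contribute, but a near-total arrest on top of such a large contribution seems unlikely.

I also wonder about the 48-hour pretreatment, since a growth or survival difference could leave fewer cells pushing into the gap. Low serum limits how far the cultures can diverge, though, and both are confluent when scratched. A difference large enough to explain the result would probably show as thinner monolayers or detachment in the photographs. Counting parallel wells at scratching and 24 hours later would cheaply put a limit on both effects.

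I would conclude that recombinant WNT5A reproducibly slows wound closure in MDA-MB468 cells, by 15 percentage points or about 38% relative to vehicle, and that reduced migration is the likeliest explanation. That applies to sheet migration at this dose, after pretreatment in low serum. It does not by itself identify the signalling pathway or establish an effect on invasion or metastasis.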